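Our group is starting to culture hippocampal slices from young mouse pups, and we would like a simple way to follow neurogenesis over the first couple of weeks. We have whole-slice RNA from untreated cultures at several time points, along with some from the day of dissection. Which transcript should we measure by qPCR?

Measure DCX, and add Hes5 if you can. Avoid NeuroD1: although it is stage-specific in vivo, its bulk message can barely move for two weeks in slices that have lost about 90% of their granule cell production.

Express each sample as a percentage of dissection-day tissue, using 100 × 2^−(ΔCt − mean day 0 ΔCt), where ΔCt is target minus reference Ct. DCX and Hes5 should fall to around half by day 3 and eventually to about a quarter. Those figures are provisional and understate the loss, so confirm the trend by counting newborn cells.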